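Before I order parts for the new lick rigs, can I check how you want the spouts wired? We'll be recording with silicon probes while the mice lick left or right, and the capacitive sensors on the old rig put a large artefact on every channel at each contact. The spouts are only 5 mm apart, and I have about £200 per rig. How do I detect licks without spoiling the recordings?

I'd use an infrared beam break at each spout and leave the spouts unwired. Much of the artefact comes from the tongue making electrical contact with the sensor circuit, and optical detection removes that path.

At 5 mm spacing, use thin optical fibres to keep the bulk and electronics away from the mouth. For each rig, I'd order:

- Two emitter and phototransistor pairs at around 850 nm, with short lengths of 0.5 to 1 mm fibre. Plastic fibre loses a lot of infrared, so keep it to tens of centimetres or use glass.
- A comparator board with adjustable thresholds and hysteresis, giving one TTL output per side.
- A printed holder that runs each beam vertically, about 1 mm in front of its spout, so that a lick crosses only one.
- Plastic spout tips, or steel ones in insulating mounts, and a battery or quiet linear supply.

That should fit within £200. Drive the LEDs with steady current, since pulsing can couple into the probe, and send the TTLs to both the behaviour controller and the acquisition system, routed away from the headstage. Commercial fibre sensors save building time, but usually use pulsed, visible red light and may exceed the budget.

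If the holder crowds the mouth or obstructs the whiskers, fit a piezo disc and amplifier to each spout instead. They're cheap and electrically quiet when shielded, but need separate mounts to avoid crosstalk and can miss gentle licks. A camera is good for checking licks offline, though more work for triggering rewards.

Build one rig before ordering the rest. Check it against video, especially with a drop hanging, because water in the beam can look like a continuous lick. Then record from a licking mouse and average the raw signal around lick onset, with the detector on and off (timing licks from video). Anything left with it off points to movement, muscle activity or the fluid line, and valve spikes call for flyback diodes.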